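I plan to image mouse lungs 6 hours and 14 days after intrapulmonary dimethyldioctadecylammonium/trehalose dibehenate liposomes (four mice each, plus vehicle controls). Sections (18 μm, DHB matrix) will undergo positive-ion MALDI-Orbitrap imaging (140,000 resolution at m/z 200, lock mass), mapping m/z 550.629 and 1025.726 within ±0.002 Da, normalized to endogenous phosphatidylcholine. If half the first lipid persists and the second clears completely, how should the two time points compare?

The ion at m/z 550.629 is the permanently charged dimethyldioctadecylammonium cation (DDA), while 1025.726 fits the potassium adduct of trehalose dibehenate (TDB). Native lipids or DHB clusters could mimic persistence if they fell in either window. However, resolving power will be roughly 85,000 and 60,000 at these masses, giving peak widths near 0.007 and 0.017 Da. DDA is so hydrogen-rich that plausible neighbours, such as ceramide ions near 550.56 and lysophospholipids near 550.39, are many peak widths away, and DHB clusters are further still. The TDB region is more crowded, but an interferent would need to match within about 2 ppm, and ordinary lung or matrix ions would also appear in the vehicle controls.

Handling offers a more specific possibility, because DDA itself occurs in fabric softeners and hair products and can reach gloves, blades and slides. No resolution separates identical molecules. To distort a twofold decline, though, contamination would have to approach the signal from a directly administered lipid that ionises extremely well. Trace transfer is unlikely to do so, and vehicle sections and off-tissue pixels would expose it.

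The adjuvant also affects the measurement. Concentrated DDA can suppress phosphatidylcholine ionisation, while inflammation can alter local phosphatidylcholine content. These effects may skew ratios in dense deposits, making the comparison semiquantitative, but are unlikely to turn substantial persistence into apparent clearance. Ratios of summed signals across whole sections will be more reliable than individual hotspots.

At 6 hours, both ions should appear in largely overlapping patches where the liposomes deposited. At 14 days, normalised m/z 550.629 should remain clearly above controls at roughly half its early level, while m/z 1025.726 should have fallen to vehicle background. Vehicle lungs should show little or none of either.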